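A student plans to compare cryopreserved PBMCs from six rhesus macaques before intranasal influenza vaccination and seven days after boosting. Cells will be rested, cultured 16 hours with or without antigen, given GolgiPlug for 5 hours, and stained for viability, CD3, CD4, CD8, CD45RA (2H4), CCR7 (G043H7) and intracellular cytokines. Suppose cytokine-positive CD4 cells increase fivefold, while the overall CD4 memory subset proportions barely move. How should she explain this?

Let's start with what each measurement counts. Cytokine staining picks out the few CD4 cells that respond to the antigen, whereas the memory proportions describe all CD4 cells, whatever they recognise. Suppose, for illustration, that responders rise from 0.05% to 0.25% after we subtract the no-antigen wells. That is a fivefold increase, but it adds only 0.2 percentage points. Even if every new cell lands in a single subset making up 30% of CD4 cells, we move that subset to about 30.1%, well within ordinary variation.

We should ask whether the panel could be hiding a larger shift. CD45RA and CCR7 come from human phenotyping, and macaque work often uses CD28 and CD95, which draw somewhat different boundaries. However, these clones recognise rhesus cells, and we are applying the same definitions to the same animals at both times. A different panel might change the absolute percentages, but to conceal a real shift, this one would have to lump together the very populations that changed. We also have no reason to expect a large shift from so few responding cells.

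Freezing and overnight culture can alter CCR7 staining too. Both time points receive the same handling, including a rest, and we can read overall subsets from the unstimulated wells to avoid changes caused by antigen. Any remaining effect is unlikely to cancel a biological change so neatly.

She should therefore explain that vaccination expanded a small antigen-responsive CD4 population without measurably reshaping the circulating CD4 pool, which is what we would expect seven days after a boost. She can show each animal's background-subtracted frequencies beside the fold change and describe the subsets as defined by CD45RA and CCR7. If there are enough events, examining those markers within the cytokine-positive gate will show the phenotype of the responders themselves.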